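One part driver virus to a thousand parts fluorescent amplifier virus lights up a useful scattering of neurons in the mouse hippocampus. Cerebellar Purkinje cells need nearer one part in thirty, probably because the amplifier switches on less readily in them. Given the hippocampal mixture, they can be infected and still stay dark.

Touch in rats is measured with filaments that bend at known forces. A set ending at 15 g serves for paws, but the chin of a feeding rat often needs more before the animal flinches. With the paw set, a responsive chin can seem numb.

In both cases, a strength borrowed from a readier target turns "needs more" into "does nothing".

**Exercise**

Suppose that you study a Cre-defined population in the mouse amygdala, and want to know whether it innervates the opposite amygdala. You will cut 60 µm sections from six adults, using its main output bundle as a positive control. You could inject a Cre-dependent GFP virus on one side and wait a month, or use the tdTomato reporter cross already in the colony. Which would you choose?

**Solution**

The control is much easier to detect than the object of the search may be, so it can pass while the real target stays at background. The bundle corresponds to the hippocampus or paw, scattered crossing axons to the Purkinje cells or chin, and label intensity to dose or force. The reporter could thus yield a false absence. It can do so in cortical layer 6b, probably by missing thin or dispersed fibers, though here that remains a suspicion. The analogy also omits something: a reporter marks both sides, so even visible incoming branches would mingle with local ones.

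Choose the unilateral virus, because one bright tract does not validate an empty one. Pilot the cortical recipe, 200 nL of AAV2-CAG-Flex-ArchT-GFP for three to four weeks, in reporter-positive animals. Include large injections, and check that green cell bodies are red and restricted to the injected amygdala. Search serial sections through the opposite amygdala as well as the routes leading there.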